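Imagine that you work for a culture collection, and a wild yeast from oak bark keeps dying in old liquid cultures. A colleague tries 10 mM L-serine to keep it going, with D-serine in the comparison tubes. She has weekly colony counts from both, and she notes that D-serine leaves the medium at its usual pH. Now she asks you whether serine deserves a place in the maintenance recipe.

Repeat the experiment with unsupplemented tubes and both isomers at matched doses from 5 to 30 mM. Why go to that trouble? Because both of her groups may be living longer, and she has no way to see it.

In laboratory budding yeast, D-serine makes no difference at 5 mM. From 10 to 30 mM, it extends life, though L-serine does better. You might object that it cannot stand in for the nutrient, and that at 10 mM it leaves pH untouched. Both are true, and the cells still survive longer. Crossing off the mechanisms you know leaves all the ones you don't.

So at each dose, subtract the unsupplemented mean lifespan from each isomer's mean. Those are their benefits. Then subtract D from L for the stereospecific advantage, and put confidence intervals on all three. If she later suspects a pathway, she must test that dose by dose as well.

We know this pattern from just one strain in one medium. Her oak isolate needs its own threshold measured.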